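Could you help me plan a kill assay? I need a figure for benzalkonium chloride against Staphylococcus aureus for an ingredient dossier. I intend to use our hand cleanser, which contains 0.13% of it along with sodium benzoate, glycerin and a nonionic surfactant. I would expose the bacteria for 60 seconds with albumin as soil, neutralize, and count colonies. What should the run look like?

Colony counts in a kill assay arise from the action of everything in the tube. The bacteria meet your preservative, humectant and second surfactant along with the active, and those ingredients may raise or lower killing. A cleanser result therefore cannot stand in for an ingredient result.

There is a specific reason to look at your preservative. In laboratory exposures of SARS-CoV-2, benzoate weakens another cationic surfactant, cetylpyridinium chloride. Whether that carries over to benzalkonium chloride and staphylococci remains open, so I would begin with a plan that gives you your figure and tests that possibility.

First, dissolve benzalkonium chloride alone at 0.13%, using the grade that goes into the cleanser. Your dossier depends chiefly on this solution.

Second, make three more solutions at that strength. Put benzoate in the first, the nonionic surfactant in the next and glycerin in the last, copying the amounts from your manufacturing formula.

Third, adjust all four to the cleanser's pH. Set them up in replicate alongside the cleanser and a diluent control, with identical albumin, inoculum and temperature.

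Fourth, neutralize at exactly 60 seconds and plate, having confirmed that your neutralizer stops the antiseptic without harming the cells. Divide the control count by each treated count and take log10.

Fifth, compare each two-ingredient solution with the active alone. A reproducible fall in killing tells you which excipient interferes. Where both members of a pair leave no colonies, dilute them equally and rerun until you have survivors to count, since two complete kills can mask unequal potency.

Use the 60-second value for 0.13% benzalkonium chloride alone in the dossier, and send any evidence of interference to your formulators.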